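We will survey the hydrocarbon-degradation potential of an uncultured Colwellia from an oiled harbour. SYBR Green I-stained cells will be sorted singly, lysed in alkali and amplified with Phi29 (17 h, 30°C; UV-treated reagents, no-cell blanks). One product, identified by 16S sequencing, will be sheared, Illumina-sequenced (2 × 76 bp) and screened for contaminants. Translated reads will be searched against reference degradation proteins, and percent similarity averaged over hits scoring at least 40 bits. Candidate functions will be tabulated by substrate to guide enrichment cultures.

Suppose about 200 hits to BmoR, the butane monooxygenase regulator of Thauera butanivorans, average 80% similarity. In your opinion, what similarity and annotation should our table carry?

The first thing to consider is what a read must look like to enter this average. A 76 bp read encodes at most 25 amino acids, and a perfect match of that length scores only roughly 50 to 55 bits. Reaching 40 bits therefore takes something like 70% identity or better. Reads from divergent parts of a gene drop out, so the survivors will average near 80% almost regardless of how similar the whole protein is.

That matters especially for BmoR, which is a sigma-54-dependent transcriptional activator. This family shares a strongly conserved central ATPase domain, while signal specificity lies mostly in the variable sensory region. A Colwellia is likely to carry many such regulators with unrelated jobs, and their conserved motifs could supply all 200 hits. The count adds little reassurance, since uneven Phi29 amplification can pile reads onto one short stretch. Blanks and contaminant screening will not help, because these can be genuine Colwellia sequences.

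Map the hits along BmoR, assemble the reads, and compare the complete predicted proteins against a broad database. Expect substantially lower full-length similarity, although its value cannot be calculated from this average. Look also for butane monooxygenase structural genes before choosing butane for enrichment.

The table should not carry 80% as a protein similarity or list this under butane. Enter "putative sigma-54-dependent regulator fragments; full-length similarity undetermined; substrate unassigned."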